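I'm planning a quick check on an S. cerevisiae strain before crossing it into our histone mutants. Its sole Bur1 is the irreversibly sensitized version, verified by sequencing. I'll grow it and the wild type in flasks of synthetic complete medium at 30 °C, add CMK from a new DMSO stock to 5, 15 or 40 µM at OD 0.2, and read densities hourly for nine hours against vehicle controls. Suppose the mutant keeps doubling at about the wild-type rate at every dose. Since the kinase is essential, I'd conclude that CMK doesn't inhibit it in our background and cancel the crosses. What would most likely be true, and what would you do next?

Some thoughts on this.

The inference requires that inhibiting an essential kinase must slow growth within nine hours, and I doubt that link. Essentiality describes complete, permanent loss. A drug can remove most activity, or remove it temporarily, while leaving enough for division.

The allele is sequenced and is the only copy, so a wild-type kinase covering for it is unlikely. A new stock makes storage decay unlikely too, and the dose range seems reasonable for an engineered kinase. Efflux or a background suppressor remains possible, but nothing here points specifically to either.

The word irreversible deserves more thought. It applies to each modified protein molecule, not to the culture. Growing cells keep making new Bur1, while a reactive chloromethyl ketone added once can be consumed by cells and medium. Inhibition could be strong early and then fade, and hourly densities would barely register it, though some labs see this fading in liquid and others do not. Residual activity might also sustain growth even while phosphorylation of Bur1's substrates is greatly reduced. Either way, a normal growth curve would not tell me whether the drug had hit its target.

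My expectation is that CMK does inhibit Bur1 in this strain, but too briefly or incompletely to change doubling. I am moderately confident of that reading, less sure which mechanism dominates, and quite sure that growth alone is insufficient reason to cancel the crosses.

I would next treat mutant and wild type with CMK or vehicle and blot for phosphorylation of the Spt5 C-terminal repeats, a direct Bur1 target, against total Spt5. Sampling before addition, at about fifteen minutes, and at one, three and six hours would catch both inhibition and recovery. A mutant-specific drop would justify the crosses and define the usable treatment window. Only if phosphorylation stayed unchanged at the earliest time and highest dose would I suspect the compound or its uptake.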